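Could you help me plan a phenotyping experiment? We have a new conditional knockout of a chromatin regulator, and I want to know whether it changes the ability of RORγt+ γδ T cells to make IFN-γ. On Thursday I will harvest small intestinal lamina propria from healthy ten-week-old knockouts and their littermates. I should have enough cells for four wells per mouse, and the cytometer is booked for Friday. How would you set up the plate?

Most people would start with PMA/ionomycin and add IL-12 when that gave almost no IFN-γ. However, IL-12 still undercounts these cells, chiefly those producing IL-17A and IFN-γ together, so you could miss a phenotype there. Make IL-23 your main priming cytokine.

Set up your four wells in complete medium at 37°C. Give the first mouse IL-23 at 40 ng/mL, the second IL-12 at 20 ng/mL, and the others no cytokine. After 3 hours, add PMA (50 ng/mL) and ionomycin (750 ng/mL) to the first three. Only now add monensin (GolgiStop, 1 µL/mL) to all four. Harvest into cold PBS 3.5 hours later and stain for viability, surface markers, RORγt and both cytokines.

Express IFN-γ single plus double producers as a percentage of live RORγt+ γδ T cells, subtract well four, and compare each subset between genotypes too. Well two checks IL-23's advantage, for which data are sparse. If your knockouts fail to respond while littermates do, stain for Tbet, because the response depends on it.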